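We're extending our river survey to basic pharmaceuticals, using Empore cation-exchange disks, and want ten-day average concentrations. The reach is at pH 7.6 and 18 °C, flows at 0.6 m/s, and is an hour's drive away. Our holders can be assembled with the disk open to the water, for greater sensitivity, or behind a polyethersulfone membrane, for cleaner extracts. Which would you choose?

Before weighing sensitivity, ask whether a thin material made for brief laboratory use will tolerate days in a current. Wherever a collector's physical life is shorter than its deployment, extra uptake is of little value, because the sample can't be reliably worked up.

The anion-exchange version of your disk, left bare in fast river water, can start losing structural integrity after about seven days, and is best kept to screens of one to four. Since the cause is unknown, I can only suspect that yours will behave similarly. If it does, ten days would leave you with fragile disks and missing or erratic averages.

I would choose the membrane, at 0.2 µm. First hang spares of both assemblies in the reach, lift some on days 4, 7 and 10, and take them through drying and elution. That should show whether either becomes hard to process. Until then, don't rely on bare exposures beyond four days. Next, calibrate the covered assembly, checking for a lag and for drug retained in the membrane. Covered anion-exchange disks can reach half of equilibrium in six days, so measure your own half-times, and split the ten days if uptake bends before the end.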